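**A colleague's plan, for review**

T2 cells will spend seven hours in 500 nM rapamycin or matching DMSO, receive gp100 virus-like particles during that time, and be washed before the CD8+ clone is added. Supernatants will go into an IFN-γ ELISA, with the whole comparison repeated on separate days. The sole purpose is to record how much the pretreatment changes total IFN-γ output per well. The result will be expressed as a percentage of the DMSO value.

This design answers its question. Expect a value below 100%, since rapamycin-treated T2 cells elicit less IFN-γ even after thorough washing.

That decrease causes trouble when someone uses it to judge antigen processing. The response to minimal peptide falls too, so a processing claim requires a matched peptide comparison at each dose. Here, however, the quantity wanted is total IFN-γ output. Any contribution from weaker stimulation, residual drug or altered processing properly belongs in that total. Separating them would not change the number being recorded, so a peptide arm is unnecessary.

Keep the solvent concentration, particle amount, cell numbers and washes the same in both groups, and dilute supernatants to fall within the standard curve. For each day, average the replicate wells and calculate 100 × IFN-γ with rapamycin ÷ IFN-γ with DMSO. Summarize those daily values with a confidence interval, and describe the result as the net effect of pretreatment on IFN-γ output.

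Go ahead with the two-group comparison as written.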